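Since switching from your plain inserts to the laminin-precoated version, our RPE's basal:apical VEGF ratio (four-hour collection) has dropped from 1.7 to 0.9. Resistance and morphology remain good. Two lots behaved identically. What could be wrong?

Most likely your cells are still polarized, and the four-hour VEGF ratio is understating it on the coated inserts. Basal VEGF has to cross the coating and pores before you can sample it, while apical VEGF enters the medium directly, so a short collection magnifies any delay. Two matching lots make a faulty batch unlikely.

The mechanism is uncertain, but these are the causes I'd consider, in order:

1. The coating binds VEGF or slows its passage. Extend the collection to 24 hours, or 48 if the medium allows, so that the lag matters less. This may not remove the whole effect.

2. The underlying membrane or format differs. Compare material, pore size and pore density on the two specification sheets, since equal pore size doesn't guarantee equal permeability. If your volumes changed, make sure the ratio uses total amounts (concentration times volume).

3. Laminin has changed secretion or the pace of maturation. Good resistance doesn't exclude this. Compare cultures of the same age and retest two weeks later.

Start by looking at your existing apical and basal amounts separately. A basal drop with steady apical output fits retention. An apical rise points more towards altered secretion, but needn't mean lost polarity.

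To compare polarity itself, stain cross-sections from both insert types for bestrophin-1 (BEST1) and divide basolateral by apical intensity, each per unit signal area. Similar values above one mean polarity is preserved, and VEGF alone shouldn't overrule that. Apical ezrin or Na/K-ATPase staining is a useful second check.

Then run plain and coated inserts side by side, three of each, with separate 4-, 24- and 48-hour collections. If the ratios converge, you were seeing a delay. Alongside them, add about 1 ng/mL VEGF165 in your usual medium above cell-free inserts of each type, and measure both chambers at 4 and 24 hours. Slower transfer with full recovery indicates restricted diffusion, while lower total recovery indicates binding. Include spiked medium without an insert to account for other losses.

If BEST1 looks right, keep the laminin inserts. If retention persists and secretion itself is your question, coat the plain inserts yourself with less laminin, or return to them for VEGF work. Either way, establish a baseline for each insert type, because your 1.7 may not carry over.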